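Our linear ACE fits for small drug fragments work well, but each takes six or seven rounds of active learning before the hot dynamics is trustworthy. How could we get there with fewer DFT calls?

I'd move the exploration to a cheap method, so that your first DFT set already contains what those later rounds are discovering. Usually that means close contacts, stretched bonds and torsional barriers missing from a mild starting set.

- Build a broad pool with GFN2-xTB or a pretrained model such as MACE-OFF, if it covers your elements and charges. Run from several conformers, up to a few hundred kelvin above your target, and add torsion scans and bond compressions and stretches.
- Select 300 to 500 frames by D-optimality or leverage on the ACE design matrix, including the force rows. For a linear model this needs no labels, and it avoids paying for near duplicates.
- Make the fit extrapolate sensibly. Fix the one-body terms to isolated-atom energies, with no centering or free intercept. Subtracting the mean instead makes free atoms as stable as the molecule, and can let unsampled stretches and even torsions run downhill. Use a repulsive core and a smoothness prior, and downweight very high-energy frames. Prefer the smallest adequate basis, since larger ones leave more room for holes.
- Rehearse the active learning with cheap labels. Once that ACE is stable, relabel a selected subset with DFT and refit. Expect to need a cleanup round or two.
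- In those rounds, run many short trajectories, biased toward high uncertainty if you can, as in hyperactive learning. Take frames where uncertainty first rises, because exploded geometries teach little, and label a diverse batch of 30 to 50.

To see which change matters most, look at what your old rounds added. Mostly short contacts point to missing repulsion, new rotamers to narrow seeding, and failures near existing data to an underregularized basis. Stretched bonds or collapsed barriers are a reason to check the energy reference. Changing it may not save rounds, but refitting an early round to check costs only one DFT calculation per element. You can also replay selection on a finished fragment's labels at no DFT cost. Judge by the fraction of, say, twenty 100 ps hot runs that survive, along with torsion profiles.

If the fragments share chemistry, seed each fit with relevant earlier data at the same DFT level. If you have dozens more to do, fine-tuning one pretrained model may need fewer labels overall, at the price of slower dynamics.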